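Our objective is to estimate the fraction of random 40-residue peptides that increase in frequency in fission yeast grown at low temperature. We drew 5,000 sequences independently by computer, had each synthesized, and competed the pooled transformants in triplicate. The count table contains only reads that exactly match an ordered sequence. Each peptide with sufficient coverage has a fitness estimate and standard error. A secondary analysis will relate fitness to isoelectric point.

Counting sequences misleads when mutation or library construction adds near-identical relatives to the table, which must then be grouped into families. Here, every counted sequence is an independent computer draw, too long to resemble another by chance, and exact matching gives mutants no rows of their own. We will therefore treat each peptide as an independent unit. We will divide significant risers by peptides analyzed, attach a binomial interval, and regress fitness on isoelectric point with weights of 1/SE². Conclusions will apply to peptides with sufficient coverage.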